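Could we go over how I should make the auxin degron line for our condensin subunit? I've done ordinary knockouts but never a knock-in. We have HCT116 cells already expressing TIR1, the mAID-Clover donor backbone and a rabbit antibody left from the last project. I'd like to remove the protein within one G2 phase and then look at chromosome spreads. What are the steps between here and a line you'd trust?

I'd tag both alleles at the C-terminus, allowing two to three months.

- Check your TIR1. Wild type takes 500 µM IAA, while the less leaky F74G takes 1 µM 5-Ph-IAA.
- Choose a guide cutting near the stop codon. Build guide-resistant hygromycin and neomycin donors with roughly 500 bp arms, removing the native stop.
- Cotransfect with Cas9, double-select, and pick about 48 clones.
- Confirm both junctions and wild-type allele loss by PCR, then sequence.
- If your rabbit antibody recognises the subunit, confirm a roughly 35 kDa shift with no untagged band in untreated cells. An antibody raised against the C-terminal tail may stop binding once that end is tagged, so you need to see the fusion before scoring depletion. If it's missing, try anti-GFP, which detects Clover.
- Keep two clones with normal untreated growth, karyotype and spreads, and over 90% depletion within two hours.

For the experiment, arrest with 9 µM RO-3306, add auxin for two hours, then release into auxin plus colcemid for 30 to 60 minutes. Include identically treated parental cells.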